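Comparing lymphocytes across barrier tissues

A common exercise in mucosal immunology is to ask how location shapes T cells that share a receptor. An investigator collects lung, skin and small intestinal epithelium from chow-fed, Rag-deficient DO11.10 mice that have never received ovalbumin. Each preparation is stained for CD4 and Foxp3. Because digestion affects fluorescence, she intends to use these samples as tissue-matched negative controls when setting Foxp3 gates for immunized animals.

Such samples must be shown to be negative before they can define a gate. In this strain, Tregs are essentially absent from the thymus and scarce in the spleen, yet their share of CD4+ T cells in the gut lamina propria and small intestinal epithelium can surpass that of wild-type mice. Cross-reactive food or microbial antigen is the likely stimulus. A gate drawn to exclude these cells would discard real Tregs from every sample.

Set gates instead with fluorescence-minus-one controls and the Foxp3-negative cells within each preparation. Then record the untreated frequency and cell count separately for every tissue and diet.

If a gut population appears, check that it bears the transgenic receptor, is missing from the thymus and shrinks in mice raised on purified diet. Inspect the thymus itself, because these cells can resemble thymic Tregs in Helios, Neuropilin-1 and Treg-specific DNA demethylation.

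This pattern rests on limited evidence, and findings differ among laboratories. A few untreated animals stained beside wild-type mice will show whether it applies locally.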